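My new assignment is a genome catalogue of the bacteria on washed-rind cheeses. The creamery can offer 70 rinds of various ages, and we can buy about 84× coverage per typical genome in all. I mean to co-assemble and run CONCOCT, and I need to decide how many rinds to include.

Seventy rinds would get just 1.2× apiece. Stretching a fixed simulated budget over more samples hurts CONCOCT, whereas MetaGen's multinomial count mixture benefits, presumably because species' profiles grow more distinct. If every rind mattered, I'd use the mixture, which needs species to fluctuate differently. For CONCOCT, 10–20 deeper rinds of contrasting ages may serve well, each with its own coverage column. Other labs' results are mixed, so I'll simulate our 84× across 5 to 80 samples and compare both tools' accuracy before ordering. I'm pencilling in twelve rinds at 7×.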